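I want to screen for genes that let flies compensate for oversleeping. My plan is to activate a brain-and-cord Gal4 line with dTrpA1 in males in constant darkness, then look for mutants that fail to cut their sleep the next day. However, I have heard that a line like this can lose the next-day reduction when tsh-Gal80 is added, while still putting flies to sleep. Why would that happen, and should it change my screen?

It does happen with at least one driver. The reduction requires cells that tsh-Gal80 represses, probably cord neurons, while the spared cells suffice to induce sleep. An after-effect of activation is the likely explanation, although Gal80 might mask real rebound by making induced sleep briefer or lighter.

Before screening, run your line with and without tsh-Gal80, including parental controls, and confirm cord suppression. Compare baseline-corrected activation and recovery separately. If induction is comparable but the reduction fades, your hits could have nothing to do with compensation, so choose another readout.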